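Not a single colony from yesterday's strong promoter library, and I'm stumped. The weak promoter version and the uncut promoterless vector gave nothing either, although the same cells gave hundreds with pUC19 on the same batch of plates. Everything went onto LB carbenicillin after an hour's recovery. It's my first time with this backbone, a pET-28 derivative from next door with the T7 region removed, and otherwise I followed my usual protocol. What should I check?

It's almost certainly the antibiotic. pET-28 carries kanamycin resistance, so carbenicillin would kill all three sets of transformants, while pUC19 grew because it carries ampicillin resistance. Check the map with next door to confirm that their derivative kept the original marker.

Then retransform, recover for an hour in SOC at 37 °C, and plate on LB with 50 µg/mL kanamycin. Leftover ligation should be fine. If you kept yesterday's recovery cultures in the fridge, you can plate those today, though a fresh transformation is better for library coverage.

Include about 1 ng of uncut vector and a no-DNA control, which will locate any remaining problem:

- If the uncut vector still gives nothing, check its concentration and integrity on a gel, and get a fresh aliquot or sequence the whole plasmid.
- If the vector works but both libraries fail, look at the cloning, especially whether your restriction sites survived removal of the T7 region.
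- If only the strong library fails, suspect expression burden and try 30 °C or a lower-copy backbone.
- If the no-DNA control grows, pour fresh plates and check that your strain isn't already kanamycin resistant.

Plate a small dilution of each library as well, so you can count how many independent clones you have.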